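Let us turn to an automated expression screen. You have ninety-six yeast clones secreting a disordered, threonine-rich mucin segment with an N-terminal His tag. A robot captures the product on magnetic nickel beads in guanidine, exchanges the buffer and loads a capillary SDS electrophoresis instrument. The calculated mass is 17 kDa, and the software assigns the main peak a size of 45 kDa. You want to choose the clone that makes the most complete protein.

If you choose the biggest peak, you may be selecting for a fragment. In a capillary, just as in a gel, O-glycans can slow a chain more than proteolysis speeds it up. The beads cannot vouch for the tag either, because tagless pieces can copurify, probably through native histidine clusters. So, before ranking clones, run the eluate on a gel, compare anti-tag and anti-mucin blots, and Edman-sequence the major bands, including the slowest. Check the far end with a C-terminally tagged version. Count a peak as complete protein only when both ends are accounted for.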